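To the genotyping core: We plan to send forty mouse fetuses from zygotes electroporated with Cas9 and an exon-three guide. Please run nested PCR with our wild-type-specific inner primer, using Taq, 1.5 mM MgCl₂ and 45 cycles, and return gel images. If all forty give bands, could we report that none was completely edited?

That inference treats a hindered reaction as an impossible one, although a sensitive system can respond strongly to slight leakage. Mouse livers with a genetically blocked toxin receptor can still scar under prolonged dosing, possibly because a little receptor gets made.

Your block is a primer mismatch, and 45 cycles could turn rare slips into convincing bands, understating your editing.

Bands alone wouldn't support that report, since small indels can amplify at 1.5 mM MgCl₂. Not every lab sees the same behaviour, so please include wild type and known one-base mutants. We'll test both hotter annealing, which sometimes suffices, and magnesium, whose selective window is often only a sliver of 0.8–1.0 mM. We'll score your fetuses once wild type amplifies in triplicate and those mutants remain blank.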